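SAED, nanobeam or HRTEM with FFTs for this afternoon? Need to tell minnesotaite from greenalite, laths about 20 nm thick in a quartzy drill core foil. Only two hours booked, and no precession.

Use low-dose HRTEM with FFTs. The basal spacings, about 9.6 Å for minnesotaite and 7.2 Å for greenalite, are easily separated with 20 or more layers, and images reveal intergrowths. You don't need precession.

1. Spend 20 minutes aligning and checking calibration on quartz (4.26 and 3.34 Å).
2. Find edge-on laths in thin areas, using a double-tilt holder.
3. Focus nearby and record the first exposure at 1 Å per pixel or finer, since intense beams damage both minerals.
4. Check each FFT against a measurement across ten fringes parallel to the lath, aiming for ten laths. Seek greenalite's roughly 23 Å superlattice too, since related silicates share its basal spacing.

If fringes fade or drift, switch to nanobeam with a weak, nearly parallel 10 to 20 nm probe. Save SAED for thicker bundles. If quartz spots and double diffraction interfere, illuminate the area moderately at 200 to 300 kV until they vanish, as quartz tends to amorphise before greenalite. Test a spare lath first, since minnesotaite may not survive.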